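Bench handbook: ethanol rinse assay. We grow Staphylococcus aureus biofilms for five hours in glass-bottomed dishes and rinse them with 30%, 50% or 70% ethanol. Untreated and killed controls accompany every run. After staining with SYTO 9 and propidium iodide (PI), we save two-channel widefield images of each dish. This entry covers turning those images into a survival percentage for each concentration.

1. Label the green fraction an upper limit on survival and the red fraction a lower limit on damage. SYTO 9 binds the cell edge as well as nucleic acids, and PI leaves that edge signal in place. Damaged, apparently empty cells therefore form PI-negative rings, which widefield images show as ordinary green dots.
2. Inspect green cells from every concentration and control by structured illumination, keeping channels separate. This step matters most because it distinguishes rim from interior. It also tests whether rings occur here, as the evidence is qualitative and differs among laboratories.
3. Tally PI-free green interiors (I), red interiors (R) and hollow green rings (H), then report I/(I+R+H) as intact. If half the green cells are hollow, scoring by colour doubles the answer.
4. Look for red shells around green interiors. They suggest extracellular nucleic acids on intact cells and, if common, invalidate the limits in step 1.
5. Count colonies from parallel dishes before claiming survival, because an intact membrane does not guarantee growth.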